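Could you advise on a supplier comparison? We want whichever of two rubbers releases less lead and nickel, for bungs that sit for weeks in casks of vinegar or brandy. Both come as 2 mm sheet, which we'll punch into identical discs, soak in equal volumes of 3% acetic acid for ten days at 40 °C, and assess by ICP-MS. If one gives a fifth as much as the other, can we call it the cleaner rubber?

Unequal surface area is what most people would query, but your identical discs take care of that. I'd look instead at whether a ranking made in one medium will hold in another. How much escapes from a solid depends both on what it contains and on how well the liquid gets at it. Two recipes can hold the same element in different forms, and so swap places when the liquid changes.

Your test would identify the better bung for vinegar. For brandy, the apparent winner might simply keep its metals where acid reaches them poorly, possibly in organic additives, though that hasn't been shown. You could end up buying the rubber that contaminates the brandy more.

With elastomers, acetic acid doesn't reliably give the maximum. Some release more lead into it, while others release vastly more into 50% ethanol, occasionally over a hundredfold, which would swamp your fivefold difference. Nickel, too, can be unquantifiable in acid and substantial in ethanol. There's no conversion factor, so soak replicate discs of both rubbers in each liquid, using 2 mL per cm² and counting the rims. Run blanks for both liquids, and keep all ten days, as lead can be slow to appear in ethanol. Then take each rubber's higher value for each metal, and use those to compare the suppliers and check the limits.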